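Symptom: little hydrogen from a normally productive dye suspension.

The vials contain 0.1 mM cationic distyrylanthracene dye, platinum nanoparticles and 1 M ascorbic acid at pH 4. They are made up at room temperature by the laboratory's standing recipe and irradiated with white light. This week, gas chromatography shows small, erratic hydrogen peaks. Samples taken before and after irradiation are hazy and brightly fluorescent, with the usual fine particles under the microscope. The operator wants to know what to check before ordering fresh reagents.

Keep the recipe as it is and make the ordinary checks of the gas handling, lamp and catalyst.

Low hydrogen with this type of dye can mean that concentrated ascorbate has dissolved it, probably by displacing its counterion. The freed molecules glow weakly, bleach and lose their activity, and the remedy is to assemble them with an anion such as iodide. Here, however, bright particles are present in the actual reaction mixture both before and after irradiation. The dye is assembled, so there is no reason to adjust the salt. The particles also have their usual appearance and have not been annealed.

Work through these steps in order.

1. Inject a hydrogen standard several times. If the peaks are small or scattered, check the syringe, inlet septum and carrier flow, then recalibrate.

2. Put a known amount of hydrogen into a sealed vial containing water. Sample it at once and again after a normal run time. Replace the septa and caps if it loses more than sampling accounts for.

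3. Purge a reaction vial with nitrogen and look for oxygen in its headspace. Oxygen competes for electrons, so repair any leaking line and lengthen the purge if needed.

4. Measure the light at each vial position and restore the normal intensity. Confirm that every stir bar turns.

5. Prepare fresh ascorbic acid solution and check that it is at pH 4, since the donor oxidises during storage in air.

6. Inspect the platinum stock for sediment. If the earlier checks pass, run it beside a stock known to work.

Change one thing at a time, and confirm the repair with replicate vials and a dark control. Erratic peaks make a leak or sampling fault the best first suspect.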